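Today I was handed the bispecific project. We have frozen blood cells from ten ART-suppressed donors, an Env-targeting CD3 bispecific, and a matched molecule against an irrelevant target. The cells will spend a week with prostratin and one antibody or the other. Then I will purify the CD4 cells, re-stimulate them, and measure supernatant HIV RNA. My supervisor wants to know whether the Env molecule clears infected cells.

Prostratin is a PKC agonist, so by itself it may lower some donors' second response, hiding killing even against my matched control. I therefore need vehicle and prostratin-only replicates from everyone, re-stimulated like the rest. Before viewing the Env results, I will divide prostratin-only RNA by vehicle RNA and flag drops beyond replicate variation, using a preset rule. Then I will report 100 × (1 − active/control) for all ten donors, together and by flag. A flagged donor's null result is inconclusive. Evidence that flags predict non-response is thin, so nobody gets excluded.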